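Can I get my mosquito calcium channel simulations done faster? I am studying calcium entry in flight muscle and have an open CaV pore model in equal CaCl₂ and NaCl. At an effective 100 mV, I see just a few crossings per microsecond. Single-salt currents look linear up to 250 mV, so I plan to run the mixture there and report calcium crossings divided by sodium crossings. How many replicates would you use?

Best answer: Put your replicates at 100 mV or less, totaling tens of microseconds. Selectivity depends on bound calcium blocking sodium, which single-salt linearity never tests. By 200 mV, a simulated pore that strongly favors calcium can pass the two about equally, so your shortcut could understate selectivity more than tenfold.

Compare ratios only at matching effective voltage, calculated as charge-scaling factor × field × box height. The threshold is known for few models. If you also run 250 mV, report it separately and check it against your low-voltage ratio.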